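Four bands, four transcripts: that is how I would have misread the gel. When PCR amplifies two splice forms of quite different lengths, their strands can cross-pair into looped hybrids, giving two more bands above the longer product.

I would have misread membrane protein blots too. Heating in harsh detergent can drive most of a protein into an aggregate that looks like a naturally sugar-coated form. The mechanisms are unrelated, but both times handling adds variety that the sample never had.

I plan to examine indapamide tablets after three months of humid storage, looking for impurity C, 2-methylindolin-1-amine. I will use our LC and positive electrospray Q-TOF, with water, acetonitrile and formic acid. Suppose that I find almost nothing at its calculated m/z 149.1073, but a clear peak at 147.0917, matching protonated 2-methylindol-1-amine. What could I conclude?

Again a delicate molecule would meet energetic treatment before I saw it. The amine corresponds to the unaggregated protein, and the lighter ion could be my extra band. I might report that impurity C had degraded in the tablets when it was still there.

From masses alone, I could not name the compound. Impurity C itself can appear mainly as [M+H−2H]⁺, exactly the formula of the protonated aminoindole. Source oxidation is plausible but unproven, and the evidence is slender.

I will treat 147.0917 as its primary trace and 149.1073 as weak support, each within ±0.003 Da. Coeluting peaks of matching shape would suggest oxidation after the column, whereas a separate peak would suggest a distinct compound. Before naming either, I will match retention times to fresh standards of both.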